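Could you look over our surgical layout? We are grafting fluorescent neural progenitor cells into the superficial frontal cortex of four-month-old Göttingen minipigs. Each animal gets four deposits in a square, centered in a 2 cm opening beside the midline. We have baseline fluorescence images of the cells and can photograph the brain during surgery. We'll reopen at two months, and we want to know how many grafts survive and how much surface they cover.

Repeat images through a skull opening show the same cortex only while bone and brain stay aligned, and in growing pigs they may not. In young Yucatans, remodeling covers the lateral side of a rostral gyrus opening within roughly one to three and a half months. Your two lateral grafts could thus be alive but hidden.

Replace the square with a front-to-back arrangement in the medial half. If the graft coordinates are fixed, shift the opening laterally instead. Keep clear of the sagittal sinus and its veins, and allow room for the lens.

Protect the cortex with a clear silicone disk glued to the dura, line the hole with a separate polypropylene ring, and photograph each deposit among its vessels before closing the skin.

At two months, image medially first. Before counting any graft as dead, trace its vessels to the edge, widen the hole laterally, resecure the disk and look again.

The evidence is observational and comes from another breed, so confirm the direction in your first animals by measuring each graft's distance from the rim at both surgeries.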